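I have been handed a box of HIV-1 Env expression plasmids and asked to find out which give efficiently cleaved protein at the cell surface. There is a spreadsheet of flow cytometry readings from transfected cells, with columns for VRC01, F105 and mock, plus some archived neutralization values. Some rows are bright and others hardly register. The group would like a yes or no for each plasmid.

I could just divide one column by the other, but what would the faint rows mean? There might be little Env, or plenty of cleaved Env with a glycan covering the CD4 binding site. Either way I would be dividing noise by noise. The neutralization values won't settle it, because VRC01 can neutralize despite marginal staining.

So what I need most is a measure of expression from elsewhere on the protein. I'll order both 2G12 and PGT121 in case an epitope is missing. Then I'll titrate PGT151 and PGT145 alongside F105, b6 and 39F, subtract mock throughout, and express each signal per unit of marker. Cleaved and uncleaved standards, on that same marker, will set my thresholds.

My provisional yes is high PGT151 with little non-neutralizing binding, regardless of VRC01. High non-neutralizing binding is a no. I also need a maybe for expressed Envs that bind neither.

For each yes or maybe, I'll see whether disabling cleavage exposes the non-neutralizing epitopes without altering expression. A final yes requires mostly gp120 in a plasma membrane immunoprecipitate.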